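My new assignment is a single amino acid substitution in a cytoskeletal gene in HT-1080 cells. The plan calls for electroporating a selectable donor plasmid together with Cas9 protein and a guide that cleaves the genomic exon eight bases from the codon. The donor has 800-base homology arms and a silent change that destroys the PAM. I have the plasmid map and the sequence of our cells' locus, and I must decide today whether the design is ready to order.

Is eight bases too close? Closeness would worry me if the donor were cut within its homology and the chromosome stayed intact. In that arrangement, the donor is the molecule being repaired, and edits near its break tend to be replaced with chromosomal sequence. For electroporated fibrosarcoma cells, I would then leave about 1 kb and have the donor cleaved inside the cell.

Here, however, Cas9 breaks the chromosome, and the donor supplies the information for repair. The chance of copying in an edit falls with distance from the genomic break, so eight bases is a good spacing. Moving the cut a kilobase away would make matters much worse. I also have no reason to add an I-SceI site.

I will order the design as it stands, including the PAM change that limits recutting. After confirming that the guide cuts well, I will electroporate alongside a donor-only control, select and isolate clones. Then I will amplify across both junctions, sequence the codon and check the other alleles for indels.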